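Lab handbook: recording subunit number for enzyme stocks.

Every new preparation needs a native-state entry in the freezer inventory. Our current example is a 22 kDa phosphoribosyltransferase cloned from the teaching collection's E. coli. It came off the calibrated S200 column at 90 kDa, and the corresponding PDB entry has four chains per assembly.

Your first instinct will be to enter "tetramer", but hexamers can elute there too, whatever the PDB shows.

1. Check our clone against the PDB sequence, because one strain-specific cysteine can reorganise the complex.
2. Run gels with and without DTT, because disulfide-linked dimers can build bigger assemblies. If you find them, do step 3 under both conditions.
3. Book native mass spectrometry at several concentrations, ideally with light scattering too, because these avoid shape bias and expose dissociation.
4. Log each species with variant, buffer, concentration and redox state, because the answer depends on them.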